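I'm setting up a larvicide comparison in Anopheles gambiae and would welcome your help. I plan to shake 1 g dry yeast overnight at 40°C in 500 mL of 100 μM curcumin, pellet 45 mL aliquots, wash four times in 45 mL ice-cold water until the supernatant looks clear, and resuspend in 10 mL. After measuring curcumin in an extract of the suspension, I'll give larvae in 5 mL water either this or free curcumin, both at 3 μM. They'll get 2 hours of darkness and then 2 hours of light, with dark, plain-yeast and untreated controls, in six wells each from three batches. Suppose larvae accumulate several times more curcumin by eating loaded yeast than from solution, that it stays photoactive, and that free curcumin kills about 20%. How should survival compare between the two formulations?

Washing until the supernatant clears works best for soluble dyes. Curcumin is poorly soluble in cold water, so some could pellet with the yeast as precipitate and survive the washes. However, the dose is set from an extract of the whole suspension, so any carryover counts within the 3 μM. Even if all of it dissolved, it would only reproduce the free treatment and its roughly 20% mortality. Carryover cannot supply a hidden extra dose.

Comparing equal concentrations also normally assumes that both treatments stay evenly available. Yeast settles, whereas Anopheles larvae feed mainly at the surface. That could matter in deep water, but these wells are shallow, and the stipulated greater accumulation already accounts for feeding. The larvae are also translucent enough for light to reach ingested, photoactive curcumin.

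Survival should therefore be clearly lower with loaded yeast than the roughly 80% expected with free curcumin. A severalfold greater internal dose, starting from one that already kills some larvae, could well kill most of them, although the exact figure depends on the dose-response slope. Dark, plain-yeast and untreated groups should retain high survival, supporting improved delivery of a light-activated larvicide.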